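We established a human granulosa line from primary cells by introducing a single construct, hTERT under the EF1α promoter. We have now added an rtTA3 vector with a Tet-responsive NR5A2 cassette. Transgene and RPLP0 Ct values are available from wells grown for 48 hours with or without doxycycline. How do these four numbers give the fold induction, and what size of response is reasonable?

Begin with what makes the transcript in each well. A Tet-responsive promoter is strongly active only while an activator occupies its operators. In a host immortalized with Tet-Off machinery, such as the granulosa line HGrC1, resident tTA occupies them in untreated wells, leaving doxycycline probably little to add. This line received only hTERT under a constitutive promoter. Its sole Tet activator is therefore the vector's rtTA3, and the ordinary calculation and interpretation apply.

Each PCR cycle approximately doubles the product, so the starting amount is proportional to 2^(−Ct). Dividing transgene by reference corrects for RNA input and gives 2^(−ΔCt), where ΔCt is transgene Ct minus RPLP0 Ct. Dividing the treated quantity by the untreated one then gives:

Fold induction = 2^(untreated ΔCt − treated ΔCt).

Here the untreated quantity represents promoter leak, and the treated quantity represents activation by rtTA3. Expect roughly 10-100-fold induction, equivalent to a fall in ΔCt of about three to seven cycles. Once the values confirm that separation, use the untreated wells as uninduced controls.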